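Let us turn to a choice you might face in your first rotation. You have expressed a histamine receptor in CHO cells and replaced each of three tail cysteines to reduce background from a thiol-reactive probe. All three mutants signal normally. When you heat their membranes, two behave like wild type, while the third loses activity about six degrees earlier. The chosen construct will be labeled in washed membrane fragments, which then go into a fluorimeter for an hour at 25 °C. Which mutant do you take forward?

Take one of the two that behave like wild type.

When would that be a risky answer? It would be risky if you were going to study the receptor in detergent. A mutant lacking its palmitoylated cysteine can seem sound in a bilayer and then decay quickly after purification. Another can look weak in the bilayer and do well in a micelle. The evidence comes from a single receptor, and the mechanism is unproven, but it is good reason to compare every functional candidate in the final detergent and map the palmitate directly.

Now look at what goes into our fluorimeter. It is membrane fragments. This receptor never leaves the bilayer, so your screen measured stability in the environment where you need it. You can proceed in the ordinary way.

First, prepare wild-type and mutant membranes in the measurement buffer, with the same ligand concentration.

Second, confirm the ranking with an independent preparation. Heat aliquots for a fixed time at a series of temperatures, put them on ice, and assay G protein activation. Subtract background, divide by the unheated activity, and fit the temperature at which half remains.

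Third, set aside the less stable mutant if its deficit repeats. Those six degrees are a real disadvantage in your working material, although they do not tell you which cysteine carries palmitate.

Fourth, label the remaining two and choose the one with lower background, provided it expresses adequately and still signals after labeling.

Finally, hold those labeled membranes at 25 °C for an hour and check that their activity lasts.

You do not need to purify anything to make this decision. A detergent ranking could even mislead you, because it would describe conditions that your experiment never uses.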